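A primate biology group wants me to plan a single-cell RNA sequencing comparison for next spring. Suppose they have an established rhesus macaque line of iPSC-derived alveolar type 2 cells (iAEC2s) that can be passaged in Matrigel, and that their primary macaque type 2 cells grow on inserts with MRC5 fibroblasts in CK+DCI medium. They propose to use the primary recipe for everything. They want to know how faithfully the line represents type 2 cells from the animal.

One recipe for everything sounds fair, but only if both cell types stay themselves in it. I know a case where they don't. Human SPC2-ST-B2 iAEC2s in CK+DCI, given five MRC5 cells each, lose SFTPC and NKX2-1 expression within a week and yield a KRT17-high subset. Most primary adult human cells still express SFTPC after three weeks on the same feeders. Whether macaque cells behave this way is unproven, but I can't assume they are safe. I could end up blaming the line for something my culture did.

My starting point is therefore to keep fibroblasts out of the iAEC2 wells. I'll borrow the human amounts and timing, and check growth before booking the sequencer.

Twenty-one days before capture, I'll seed 5,000 sorted primary cells with 50,000 MRC5 cells per insert and leave them unpassaged. Seven days before capture, I'll plate the iAEC2s alone in CK+DCI, at 10,000 per 24-well insert in 100 µL of 1:1 Matrigel and medium. In the human system, that stagger brings both to similar confluence together.

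At harvest I'll sort live cells, adding EPCAM selection for the cocultures with an antibody that recognizes the macaque protein. I won't select for SFTPC reporter signal, as I need to see any cells that have drifted. I also want uncultured cells from the same animals, since culture lowers maturation and immune transcripts in human primary cells and may do so here. My report must say that feeders and culture length differ between groups.

If the group needs matched coculture, I'll first divide one iAEC2 suspension between inserts with and without their MRC5 cells. On day seven I'll sort EPCAM-positive cells and run qPCR for SFTPC and KRT17. Matching is reasonable if both the line and the primary cells hold their identity with feeders. Until that is shown, my plan has the macaque iAEC2s growing feeder-free.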